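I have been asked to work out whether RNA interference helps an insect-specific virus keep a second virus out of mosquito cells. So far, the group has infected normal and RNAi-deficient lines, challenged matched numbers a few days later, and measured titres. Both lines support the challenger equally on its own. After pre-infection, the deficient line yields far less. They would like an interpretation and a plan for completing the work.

My first impulse is to say RNAi is dispensable, since suppression survives without it. But RNAi may be what keeps the first virus harmless. If the deficient cells are dying, they will yield little challenger whether or not the real mechanism remains. Matched counts miss damage that develops afterwards, and challenger-only wells never saw the first virus. Until viability is shown to be comparable, I cannot claim even that RNAi is unnecessary.

Here is what I need to do.

1. Above all, I'll follow each line with only the first virus through harvest day. Injury can start around day three or four and be severe by day seven.
2. I'll pair microscopy with MTT, calculating 100 × infected signal / mock signal within each line. That captures both cell number and metabolism.
3. I'll make competent cells the main model, keep densities matched, and report log10(challenge-only titre / pre-infected titre) beside viability. I'll flag titres near the detection limit, which can hide differences.
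4. I'll establish persistent infections, allowing perhaps 10–30 passages for normal growth and appearance and stable titres. Ago2 knockouts may not survive. These cultures also make less virus, so weaker exclusion there would not isolate damage.
5. I'll add an unrelated challenger. Suppression restricted to sick cultures would look nonspecific, though healthy cells can exclude unrelated viruses too.
6. I'll test RNAi in competent cells using first viruses with and without sequence shared with the challenger. Any advantage, perhaps severalfold, should disappear with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region.

For now, I'll tell the group that damage is the leading untested explanation. If poorer viability accompanies stronger suppression, I'll report probable cytopathic effects and leave RNAi's role unresolved. If both lines stay healthy, the comparison becomes usable, and deficient cells may well retain real exclusion. The evidence behind my worry is correlational and narrow, so our own measurements must decide.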